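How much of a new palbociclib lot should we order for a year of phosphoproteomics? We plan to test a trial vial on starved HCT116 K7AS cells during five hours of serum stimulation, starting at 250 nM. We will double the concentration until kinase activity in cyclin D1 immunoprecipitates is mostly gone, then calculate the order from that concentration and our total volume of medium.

**Problem.** This titration can inflate both the order and the dose behind every later sample. At 250 nM in these cells, CDK4 recovered through cyclin D1 keeps its T172 phosphorylation and activity, whereas CDK4 recovered through p21 loses phosphorylation and activity. The difference is reproducible but so far purely qualitative, and it has not been mapped across doses.

**Likely cause.** The complexes that remain active are probably no longer bound to p21.

**Procedure.**

1. Prepare starved cells, serum plus vehicle, and serum plus each drug concentration. Harvest at 5 hours.
2. Blot lysate for pRb phospho-T826 and total pRb, and use this to choose the concentration. A response near 250 nM has only anecdotal backing, so verify that serum lifts the signal and drug brings it below vehicle.
3. Run cyclin D1 and p21 pull-downs from the same lysates. Measure T172 phosphorylation and pRb-kinase activity in both, and record them separately. Other treatments also lower the p21-bound signal, so it cannot certify the drug alone.
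4. Include 20 µM roscovitine throughout stimulation. Cyclin-bound CDK4 should lose T172 phosphorylation, showing that the assay can detect a decrease. This control fails in p21-null HCT116 cells.

**Interpretation.** If phospho-pRb remains high, re-examine dose and timing before ordering. If phospho-pRb and both kinase signals drop, the pools agree under your conditions. If phospho-pRb drops and cyclin D1-associated activity remains, stop doubling.

**Order size.** Take the lowest concentration that clearly suppresses phospho-T826. The amount in micromoles is that concentration in µM multiplied by the liters of medium, so 250 nM in 40 liters requires 10 µmol. Convert to mass with the formula weight on the vial, add an allowance for handling losses, and order that amount.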